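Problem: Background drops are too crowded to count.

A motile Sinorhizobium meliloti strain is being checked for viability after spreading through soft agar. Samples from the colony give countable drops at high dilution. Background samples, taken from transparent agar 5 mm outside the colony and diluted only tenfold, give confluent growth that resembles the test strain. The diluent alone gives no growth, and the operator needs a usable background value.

Confluent drops arise when agar presumed nearly empty is barely diluted. Swimming colonies can have heavily populated clear surroundings: Bradyrhizobium diazoefficiens can reach about 10⁷ CFU/ml 4 mm out and 10⁸ between colonies. Assuming a steep exponential fall from a turbidity threshold can miss the outer density by 100-fold. Sinorhizobium needs its own measurement, so resample from the outside inward and plate 10⁻² to 10⁻⁶ dilutions. Take the background from an uninoculated plate. Before blaming carryover, examine the clear agar microscopically, using a fluorescently tagged strain if available.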